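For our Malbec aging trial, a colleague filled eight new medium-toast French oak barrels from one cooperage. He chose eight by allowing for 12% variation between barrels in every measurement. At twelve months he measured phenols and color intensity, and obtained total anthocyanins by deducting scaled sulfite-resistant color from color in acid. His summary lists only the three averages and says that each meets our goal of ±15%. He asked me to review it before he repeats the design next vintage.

Different measures from the same barrels can have very different coefficients of variation (CVs). After a year, phenols and color intensity sit near 3%, but anthocyanins by this subtraction can reach 30–50%, since polymerization leaves a small, sensitive remainder. Using one cooperage does not prevent this, so his blanket 12% is unsafe.

I advised him to compute each CV from the eight barrel means and report the 95% margin as t × CV/√8, with t = 2.36. If his anthocyanin CV is 37%, that margin is ±31%. For next vintage he should solve n = (t × CV/15)², updating t for n − 1 degrees of freedom. The same CV would require about 26 barrels, and repeated readings cannot replace them.

Before he enlarges the trial or discards anthocyanins, he should test the same samples by liquid chromatography or the pH-differential assay. In other wines these can vary by just 3–10%, which would make eight barrels plenty. Nobody knows why, and both ranges rest on little evidence, so his own comparison should decide.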